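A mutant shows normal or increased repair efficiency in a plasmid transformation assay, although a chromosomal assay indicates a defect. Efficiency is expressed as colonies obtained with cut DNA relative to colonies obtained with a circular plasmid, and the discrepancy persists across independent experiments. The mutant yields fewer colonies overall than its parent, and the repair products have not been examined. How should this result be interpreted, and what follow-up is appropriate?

This result does not show that repair is intact. The first suspect is the denominator: if the mutant establishes or maintains the circular plasmid poorly, the ratio rises even when repair is reduced. Repetition would reproduce that bias. Compare cut and circular yields separately, each per viable cell and per microgram of DNA. A disproportionate fall in circular colonies points to normalization, which can be checked with a plasmid loss assay and a different cotransformed reference plasmid, used in both mutant and parent. Choose a plain CEN/ARS plasmid, since the reference's own sequence can matter: a circle carrying a telomere seed, for example, may transform pif1-m2 yeast poorly.

The next possibility is that the colonies arise by another route, such as end joining, integration, telomere addition or carryover of uncut plasmid. Examine 20 to 30 per strain by junction PCR, sequencing and marker stability, using a Southern blot for ambiguous cases, then recalculate with correct products only. Gel purifying the cut DNA reduces carryover, and deleting RAD52 or DNL4 tests which pathway is responsible.

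If the difference survives both checks, it may be real. Transformed DNA differs from a chromosomal break in chromatin, checkpoint demands and the amount of resection or synthesis required. Reduced resection, for example, can preserve incoming DNA while impairing chromosomal repair. Cutting an established plasmid in vivo with HO or I-SceI tests this without transformation.

Meanwhile, give more weight to the chromosomal result, and confirm that the wild-type gene complements it.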